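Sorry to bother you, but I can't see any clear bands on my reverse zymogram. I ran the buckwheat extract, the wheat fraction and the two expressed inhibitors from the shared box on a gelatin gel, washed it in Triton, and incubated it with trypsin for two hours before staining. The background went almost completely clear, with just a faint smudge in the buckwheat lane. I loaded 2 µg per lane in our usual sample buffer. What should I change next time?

My best bet is the sample buffer. If your usual one contains DTT or mercaptoethanol, it breaks the disulfides that most cereal inhibitors need, and trypsin then digests them along with the gelatin. Use SDS buffer without reductant and do not boil, just leave the samples for 10 minutes at room temperature. The cleared background shows that your trypsin works, and the buckwheat smudge may be a little surviving inhibitor.

The next possibility is overdigestion, which erases weak bands. You want dark bands on a pale blue background. Wash twice for 20 to 30 minutes in 2.5% Triton X-100, rinse in 50 mM Tris, pH 8, with 10 mM calcium chloride, and digest replicate strips for 30, 60 and 120 minutes at 37 °C. Around 10 µg/mL trypsin is a reasonable start, or use less than last time if you were already that low.

The extracts may also be underloaded. Although 2 µg is usually plenty of an active pure inhibitor, it is little for a mixture, so try 10 to 30 µg. Use a 15% gel and stop before the dye runs off, because buckwheat inhibitors can be under 10 kDa and diffuse easily.

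To tell these apart, run 1 µg of soybean trypsin inhibitor beside your samples, with and without reduction and boiling. If bands appear only in the untreated lanes, sample preparation was the problem. If even the untreated control vanishes, ease off the digestion. Also run your samples on an ordinary gel, since a protein that merely resists trypsin can stain like an inhibitor band.

Check what the two proteins in the shared box actually are, as many wheat amylase/trypsin inhibitors act only on amylase and will never show here. Recombinant ones such as CM3 may inhibit neither enzyme even when fresh, so do not rely on them as positive controls. If the soybean control works but your lanes stay blank, preincubate the samples with trypsin for 15 minutes and assay with BAPNA at 405 nm. That will reveal inhibitors that do not recover from SDS.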